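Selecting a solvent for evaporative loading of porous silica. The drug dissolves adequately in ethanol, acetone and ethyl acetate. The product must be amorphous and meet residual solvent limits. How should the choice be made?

Ethyl acetate is a good starting choice if the drug tolerates heat. All three are ICH Class 3 solvents with a usual limit of 5000 ppm, so the decision rests on ease of removal and whether the drug stays amorphous. Evaporation temperature can matter more than the solvent. Boiling at atmospheric pressure can leave fewer crystals than 40 °C under vacuum, probably because the drug stays dissolved while entering the pores.

Ethyl acetate boils at 77 °C and suits moisture-sensitive drugs, but can acylate reactive amines. Acetone boils at 56 °C, so it is gentler and generally the easiest to dry off, but can react with primary amines. Ethanol is usually the last choice because it competes strongly with the drug for silanols and is harder to remove, but it is useful if the others produce solvates or crystals.

A small comparison will settle it:

1. Exclude any solvent known to form a solvate with the drug or degrade it.
2. Load about 0.5 g of predried silica from each remaining dry solvent at the target loading. Evaporate at its atmospheric boiling point, vented, or as hot as the drug tolerates. Include one 40 °C vacuum batch, since heat may not help every drug.
3. Once no liquid is visible, dry overnight under vacuum at 40–50 °C.
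4. Check crystallinity by XRD or DSC and residual solvent by headspace GC. Weight loss alone misleads because silica also holds water.
5. Choose the solvent that passes both, and recheck crystallinity after a week or two of storage.

If all three give crystals even when evaporated hot, lower the loading or use incipient wetness, since pore capacity or surface deposition is then the likelier problem.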